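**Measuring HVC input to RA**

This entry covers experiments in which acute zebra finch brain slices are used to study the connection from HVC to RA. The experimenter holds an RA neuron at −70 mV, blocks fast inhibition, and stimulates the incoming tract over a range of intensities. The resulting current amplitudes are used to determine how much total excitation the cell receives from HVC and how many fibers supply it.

1. **Fit a platform inclined at about 26° to the vibratome.** Level mounting gives responsive slices but can sever many inputs. Axons need not stay parasagittal just because their origin and target are equally lateral.
2. **Halve the brain and attach each medial face to the incline, dorsal side down.** Direction matters, because reversing the tilt would worsen the alignment.
3. **Collect 300 µm slices.** Use the one with the widest RA, above 600 µm, and the most arriving fibers, since only connected axons contribute.
4. **Test the plane by maximal current, stimulating about 1 mm dorsal to RA.** The angle rests on informal observation. Cut the opposite hemisphere level in pilot animals, and look for a greater maximum after tilting without larger single-fiber responses. If there is no gain, verify the orientation and vary the slope.
5. **Use one geometry throughout.** Uneven axon survival can imitate pruning.
6. **Divide each maximum by the age-matched mean single-fiber current.** Confirm saturation by tripling the stimulus, and measure single fibers from successes at 25–75% failures. Some axons are always lost, so the result is a lower limit.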